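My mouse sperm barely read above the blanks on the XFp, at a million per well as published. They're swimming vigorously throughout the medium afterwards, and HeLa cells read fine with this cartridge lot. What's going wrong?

Your sperm are almost certainly swimming out of the measured volume. The XFp reads a chamber of only about 2 µL at the well bottom, so it sees roughly 1% of suspended cells. A million per well suits attached sperm, so either load more or tether them.

To leave them swimming, start with about 8 million in 200 µL per uncoated well (two mice supply six wells). Mix for two minutes, wait one and measure three. Mixing restores oxygen even at this density, but check that raw oxygen rebounds every cycle, and mix longer or load fewer if not. Afterwards, mix and count each well, then divide its rate by the sperm in 2 µL. Settling would inflate this estimate.

If sperm are scarce, tether their heads:

- Coat the wells with about 20 µL of fresh 0.5 mg/mL concanavalin A, let it dry, then rinse.
- Wash and load in BSA-free medium, because albumin can block attachment. Add any BSA afterwards.
- Load in about 50 µL and spin at 300 g for two minutes with the brake off. Reverse the plate and repeat.
- Top up slowly down the wall to 180 µL with warm medium, and keep mixing steps short.

Check for fixed heads and beating tails before and after the run. If they're loose from the start, try laminin or Cell-Tak. If they detach during the run, reduce mixing further. Compare 0.25, 0.5 and 1 million per well in duplicate, since the surface holds only so many.

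If neither works, use a stirred Clark electrode or Oroboros, which measures the whole suspension.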